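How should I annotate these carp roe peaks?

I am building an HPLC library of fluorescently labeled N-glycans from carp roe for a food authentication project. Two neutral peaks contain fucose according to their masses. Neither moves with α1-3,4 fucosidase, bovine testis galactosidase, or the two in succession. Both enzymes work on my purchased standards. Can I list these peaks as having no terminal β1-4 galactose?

What stands out is a fucosylated fish egg glycan that ignores both enzymes. In zebrafish eggs, one feature causes both resistances: an outer galactose joined β1-4 to the Lewis x galactose. Your peaks could therefore carry the very residue you would be ruling out, and ordinary standards cannot reveal that. Carp may differ, so list them as "resistant, unresolved" and check. Use MS/MS to seek a Hex2HexNAc1dHex1 antenna fragment, which supports this cap, then methylation analysis and NMR for linkage. Trust another galactosidase's negative result only after it cleaves a known capped glycan.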